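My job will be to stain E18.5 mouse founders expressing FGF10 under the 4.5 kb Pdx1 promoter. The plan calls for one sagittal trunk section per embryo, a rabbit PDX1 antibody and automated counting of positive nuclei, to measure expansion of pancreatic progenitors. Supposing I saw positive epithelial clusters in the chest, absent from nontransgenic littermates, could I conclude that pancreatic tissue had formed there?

I would be letting one gene both target the treatment and name the cells. Genes regarded as belonging to one lineage are often shared with relatives, which then get counted under the wrong name. People sorting heart-lining cells meet this when CD31 and CD144 bring along blood-vessel cells bearing the same proteins.

The relative in the chest is lung, which has a little PDX1 of its own at E12.5. Late littermates would be blank because it normally fades. I could therefore inflate the pancreatic count and claim a change of fate for cells that had merely stayed young.

With this construct, lung PDX1 can persist, probably because FGF10 maintains those early cells, and around half of founders have lung malformation. So I should expect lung expression, and PDX1 alone won't establish pancreas. One section won't do either, as only one lobe may be involved. I'll sample each lobe at several levels, co-stain for FGF10 and PDX1, confirm local transgene RNA by in situ hybridization, and keep lung counts separate from pancreatic ones.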